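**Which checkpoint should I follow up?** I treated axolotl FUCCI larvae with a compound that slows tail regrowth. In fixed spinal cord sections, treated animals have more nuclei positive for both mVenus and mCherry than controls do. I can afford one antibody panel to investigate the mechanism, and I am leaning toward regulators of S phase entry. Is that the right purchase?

**Best answer:** Wait before ordering. This reporter is double-positive at both G1/S and G2/M, continuing through mitosis, so your cells could be accumulating at either.

Repeat with EdU until fixation, spanning G2 plus M (normally about 9 hours) but ending before labeled daughters reach G1/S. Allow for any delay your compound causes. Unlabeled double-positives haven't started replicating and are G1/S, while labeled ones are G2/M. Choose the panel for whichever group increases over controls.

Labs' experiences vary, so confirm the two windows by tracking untreated live cells through a cycle.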